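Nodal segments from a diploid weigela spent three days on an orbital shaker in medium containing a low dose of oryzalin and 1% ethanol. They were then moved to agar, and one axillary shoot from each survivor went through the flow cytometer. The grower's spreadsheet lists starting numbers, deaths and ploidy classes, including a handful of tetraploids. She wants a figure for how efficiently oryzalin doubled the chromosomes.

Dividing tetraploids by nodes and calling the answer oryzalin's efficiency would award the drug every doubling, including any that would have happened without it. Nodes shaken with solvent alone can give tetraploids and mixoploids, despite starting diploid.

Let c be the chance that a node yields a living tetraploid through handling alone, and let d be the net change from adding oryzalin. Among N treated nodes, the expected tetraploid count is N(c + d). One count cannot separate two unknowns.

A second count must come from M nodes of the same clone, shaken concurrently in 1% ethanol medium, then subcultured and screened identically. Its expectation is Mc. With observed counts T and C, it follows that

estimated d = T/N − C/M.

Attach a confidence interval, use Fisher's exact test, and repeat the comparison per survivor and for deaths.

The chance of seeing no tetraploids in M controls is (1 − c)^M, which reaches 0.05 near c = 3/M. Small controls therefore exclude little, so make M comparable to N, with about 60 to exclude 5%. Because c is poorly known, her present spreadsheet leaves d undetermined.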